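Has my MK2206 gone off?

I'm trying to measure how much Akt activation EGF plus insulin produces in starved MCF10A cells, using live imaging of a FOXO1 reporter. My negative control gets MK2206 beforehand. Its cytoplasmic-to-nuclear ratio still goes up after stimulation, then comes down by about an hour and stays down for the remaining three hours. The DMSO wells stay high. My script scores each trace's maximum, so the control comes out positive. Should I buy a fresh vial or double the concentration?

That shape is what a working inhibitor should give, so change the script first. In this system the reporter only becomes a specific Akt readout about an hour after stimulation. Other kinases probably cause the initial hump, and taking the maximum selects exactly that hump in your control. Subtracting time zero won't get rid of it.

Rescore every cell as its median ratio from 90 to 240 minutes, less its median during the 30-60 minutes before you added growth factors. Your MK2206 cells should now sit close to or beneath unstimulated cells.

Next time, add separate ipatasertib wells, keeping both drugs at the lowest doses that fully suppress the late signal. Plot the population median change from baseline with each drug divided by the change with DMSO. Both curves should stay near zero throughout your scoring period. If they settle later, move the start, as the cutoff isn't universal. You can also add inhibitor to a DMSO well on its plateau and confirm that the ratio falls. To check early inhibition directly, blot for phospho-PRAS40.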